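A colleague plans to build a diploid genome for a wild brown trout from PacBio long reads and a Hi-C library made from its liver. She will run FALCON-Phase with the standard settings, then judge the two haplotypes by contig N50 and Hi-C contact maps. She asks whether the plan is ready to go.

Add a retention check. FALCON-Phase should only reassign sequence, but default placement trims unaligned contig ends and can discard tens of megabases, including heterozygous sequence. That loss is known from just one cassava assembly, so trout needs its own test, which N50 cannot supply. Compare the combined length of primary contigs and haplotigs before and after phasing, using unzip-style output, and run Merqury with accurate reads from this fish. If unique k-mers vanish with the ends, edit coords2hp.py to keep whole haplotigs and confirm their return. Otherwise, keep the defaults.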